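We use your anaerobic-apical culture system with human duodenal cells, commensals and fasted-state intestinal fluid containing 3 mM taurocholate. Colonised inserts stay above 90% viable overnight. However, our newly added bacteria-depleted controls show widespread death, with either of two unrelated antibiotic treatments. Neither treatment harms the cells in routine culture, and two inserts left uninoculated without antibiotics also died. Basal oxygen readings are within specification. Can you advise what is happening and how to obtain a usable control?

The likeliest explanation is that your commensals are protecting the cells from the intestinal fluid. Under apical hypoxia, fasted-state bile alone and commensals alone can each damage duodenal monolayers yet leave them intact together. Death in the uninoculated, untreated inserts argues strongly against the antibiotics being responsible. There are three causes to consider:

- Bile injury is the leading candidate, though it needs confirming for your donor and fluid. Try 0, 0.5, 1 and 3 mM with and without bacteria, and check that any specified lecithin is present (normally 0.75 mM in the original fasted-state recipe), because it softens the detergent effect.
- The pH or osmolality may be unsuitable without bacterial metabolism. Measure both in fresh and spent fluid, aiming for pH 6.5 to 7 and about 280 to 300 mOsm/kg.
- The cells may lack fuel that bacteria otherwise supply. Refresh the basal medium and try 5 mM apical glucose.

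To separate these, run uninoculated inserts in triplicate with complete fluid (also in air), bile-free fluid and anaerobic culture medium, reading TEER and viability at four hours and overnight. Survival without bile implicates taurocholate, while survival only in medium points to the buffer or nutrition. If all three die, check oxygen delivery at the membrane itself.

If bile is confirmed, keep 3 mM for your co-cultures. Use hypoxic inserts with neither bile nor bacteria as the healthy control, with a matching antibiotics-only arm, and report the bile-only death as a result. Don't lower bile everywhere just to rescue that arm, because the bacteria may then overgrow and break the barrier. If you need living bacteria-free cells in identical fluid, shorten the exposure for all groups, or use a lower dose only if colonised inserts also stay above 90% viable.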